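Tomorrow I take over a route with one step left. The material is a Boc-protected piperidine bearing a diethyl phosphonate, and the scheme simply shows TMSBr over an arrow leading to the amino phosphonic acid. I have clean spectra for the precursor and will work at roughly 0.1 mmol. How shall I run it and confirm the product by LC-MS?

One-pot TMSBr deprotection of this kind of compound tends to alkylate the nitrogen as well as uncover it. The N-ethyl product is 28 mass units above the target, exactly like the monoethyl ester, so I could mistake it for a slow reaction and wait in vain.

I'd rather prevent it, which means using 3-mercaptopropyl silica and triethylamine together. I don't know that either works alone. The substrate and 3.5 equivalents of silica get at least half an hour under high vacuum. Next come dry acetonitrile and 6.0 equivalents of triethylamine, with five minutes of stirring. I'll chill the slurry to 0 °C, slowly add 5.0 equivalents of TMSBr in acetonitrile, and give it 12–48 hours at room temperature to finish.

Should +28 still appear, I'll need a proton spectrum, taken after desalting so that triethylammonium doesn't fool me. An O-ethyl signal calls for more time or TMSBr, whereas N-ethyl means trying extra silica. My first task in the morning is to get the substrate and silica onto the vacuum line.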